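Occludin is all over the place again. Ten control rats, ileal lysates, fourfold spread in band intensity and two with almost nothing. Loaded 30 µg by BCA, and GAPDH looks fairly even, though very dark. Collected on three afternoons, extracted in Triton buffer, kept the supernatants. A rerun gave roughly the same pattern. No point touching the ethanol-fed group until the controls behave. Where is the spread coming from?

My best bet is the Triton extraction. Much of the junctional occludin is Triton-insoluble, so you probably discarded a variable share with the pellets. The matching rerun points to the samples rather than the transfer.

1. Extraction varied. Small differences in homogenisation and time in buffer change how much occludin dissolves. Re-extract frozen tissue in ten volumes of buffer containing 1 to 2% SDS and protease inhibitors, sonicate, and heat at 70°C for ten minutes before clearing.

2. Some samples degraded. This is especially plausible for the two near-blanks, since occludin is readily cleaved while GAPDH survives. Flush ileum with ice-cold saline, freeze within five minutes and add inhibitors fresh.

3. Epithelial content differed. Muscle, Peyer's patches and fat all contribute to your 30 µg but supply little occludin. Scrape mucosa at a fixed distance from the caecum, avoiding patches.

4. Loading is less even than it looks. Very dark GAPDH is probably saturated, so use a total protein stain. This is unlikely to explain the near-blanks alone.

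First sort the existing results by collection afternoon and dissection order, as clustering would implicate handling. Then run the two weakest and two strongest samples beside their SDS-solubilised pellets, loading equivalent proportions. If the pellets are gone, use SDS extracts of leftover tissue. Stain for total protein and probe the uncut membrane for occludin, then villin.

Recovery of occludin with SDS indicates extraction losses, smaller fragments suggest proteolysis, and low villin suggests too little epithelium. If only supernatants remain, you'll need new tissue for total occludin, or fixed sections for staining.

Keep holding the ethanol samples until this works. Ethanol can shift occludin between soluble and insoluble pools, so supernatants alone could make redistribution look like a change in amount.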